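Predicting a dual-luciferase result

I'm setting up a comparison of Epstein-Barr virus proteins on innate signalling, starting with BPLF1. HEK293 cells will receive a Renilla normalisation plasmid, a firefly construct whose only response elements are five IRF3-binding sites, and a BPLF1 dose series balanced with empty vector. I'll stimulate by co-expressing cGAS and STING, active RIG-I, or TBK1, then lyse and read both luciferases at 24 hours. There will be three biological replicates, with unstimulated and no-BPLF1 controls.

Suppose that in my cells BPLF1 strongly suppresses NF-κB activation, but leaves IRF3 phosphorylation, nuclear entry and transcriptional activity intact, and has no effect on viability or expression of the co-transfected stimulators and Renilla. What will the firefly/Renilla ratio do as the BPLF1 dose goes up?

I need to trace whether anything BPLF1 does can reach the firefly signal. cGAS with STING, active RIG-I and TBK1 all activate IRF3 and can also activate NF-κB. With the natural interferon-β promoter, losing NF-κB could lower the output, because the factors cooperate there. This construct has only IRF3 sites, however. NF-κB would have to act through a cryptic backbone site or an induced cytokine, and that contribution would need to rival the strong drive from five IRF3 sites. That is unlikely, especially with IRF3 transcriptional activity intact.

Next I consider the supporting plasmids. Viral promoters, particularly CMV, can respond to NF-κB, so suppressing it could lower Renilla and inflate the ratio, or lower stimulator expression and weaken induction. Both are excluded by the stated conditions. Empty vector keeps the DNA load constant, so any sensing of plasmid by cGAS and any burden from the transfection reagent should be similar across doses.

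Finally, BPLF1 is a deubiquitinase, so could it stabilise firefly luciferase, which turns over faster than Renilla? To create a real trend, it would have to change that turnover substantially and selectively. I have no particular reason to expect this from an ordinary luciferase without an added degradation tag, and it would show up as a similar proportional rise in unstimulated wells. Nor should BPLF1 affect the luciferin or coelenterazine reactions after lysis.

I therefore expect the firefly/Renilla ratio to stay essentially flat as the BPLF1 dose rises, with all three stimuli. Stimulated wells should remain well above the unstimulated baseline, at about their respective no-BPLF1 values. The NF-κB suppression will be invisible in this assay, and seeing it would take a separate κB reporter.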